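Dear colleague,

Conditions that are identical on paper can be comfortable for one sample and marginal for another.

Zebrafish sperm stripped of their membranes can be restarted with ATP. Yet a dose that works without calcium can leave them motionless in high calcium, for reasons unknown, although they would beat there with less ATP.

Likewise, a maize line can beat its rival at resisting fungal contamination at the standard test temperature, then merely tie when it is hotter, probably because its defences weaken. Each verdict holds only at the chosen setting. Now to your plan.

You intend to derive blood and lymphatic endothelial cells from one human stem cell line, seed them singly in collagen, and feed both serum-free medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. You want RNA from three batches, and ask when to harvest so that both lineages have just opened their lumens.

Your schedule assumes that a borrowed recipe serves two different populations, when one may never get going in it. Like the ATP dose or the test temperature, this medium favours one side, the blood cells. Human dermal lymphatic cells mostly make cords in it, which appear to fall apart with time. If yours do too, waiting longer would have you sequencing collapse and calling it lymphatic identity.

What helps dermal cells is an addition, so simply adjusting doses may miss it. Forskolin, SB239063 and tubacin at 10 µM each, with 100 µM IBMX, give open, branched networks in 48–72 hours. Your cells are untested, so film both lineages from seeding, with and without these drugs. Include them in the first feed, replenish at 48 hours, and choose harvest times only once confocal sections confirm lumens.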